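Can you remove most of a cause and keep all of its effect? A filter can catch the great majority of an oyster virus, yet the liquid passing through may kill injected oysters about as readily as before. The remnant is probably still an overwhelming dose. Outcomes that need so little input say almost nothing about how much has gone.

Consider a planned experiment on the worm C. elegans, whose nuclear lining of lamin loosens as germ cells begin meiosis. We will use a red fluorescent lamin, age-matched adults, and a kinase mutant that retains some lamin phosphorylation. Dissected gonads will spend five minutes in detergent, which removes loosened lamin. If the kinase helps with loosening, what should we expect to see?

An incomplete loss is being judged by a drastic endpoint, and such endpoints often register leftovers as though they were the full amount. Here the mutation is the filter, the remaining phosphorylation is what slips through, and lamin's disappearance is the oyster's death. The mutant may therefore look normal, and a useful kinase be written off.

The analogy cannot supply a better measurement, but experience with a few worm mutants does. Lamin normally shifts from the nuclear rim to the interior at meiotic entry, and that shift can fail while extraction looks normal, probably because extraction requires less phosphorylation.

Make untreated gonads a central part of the experiment. Photograph one confocal slice through each nucleus's equator, subtract background, and divide rim brightness by interior brightness. Work out how far this ratio falls between mitotic and early meiotic nuclei in each gonad. A consistently shallower fall than in wild type reveals a defect even when the detergent finds none.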